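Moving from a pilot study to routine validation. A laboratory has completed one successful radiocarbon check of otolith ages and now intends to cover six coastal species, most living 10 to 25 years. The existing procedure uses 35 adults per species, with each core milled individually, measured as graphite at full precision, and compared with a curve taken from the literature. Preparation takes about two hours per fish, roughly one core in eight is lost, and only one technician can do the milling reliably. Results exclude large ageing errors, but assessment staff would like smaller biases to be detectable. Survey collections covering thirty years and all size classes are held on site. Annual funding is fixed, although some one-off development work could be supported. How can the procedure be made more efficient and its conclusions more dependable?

I would spend the development money on a local reference curve built from the archive. Even a tightly fitting coral curve can be offset from local fish. One lying 5‰ too high on the decline gives ages about two years too young, and no number of adult cores will remove that bias.

Start with 40 to 60 young-of-year otoliths spread across the thirty years. Their dates are known, and small ones can be run whole without milling. Fill gaps with thin otolith edges from adults living in the same water, dated to the midpoint of the growth sampled. Overlap species in several years to test whether they can share a curve, keeping estuarine and open coast nurseries separate if they differ. Compare slope and level with the literature curve, since its site won't reliably tell you the direction of any offset, and recheck the pilot.

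Then try 15 to 20 adults per species, favouring the oldest but including younger fish from the same cohorts, caught in earlier surveys. Their cores should agree if the ages are right, whatever the curve. Fit all species together, estimating a bias for each and carrying through the reference uncertainty. Simulate this with the pilot scatter first, to set numbers against the smallest bias that matters to the assessment.

For preparation, build a mounting jig, save the milling paths, work in batches and train a second technician on spare otoliths. Retain each partner otolith against losses.

Keep graphite as the default, since the decline is shallow. Direct gas measurement suits very small cores, but compare about 15 pairs before accepting its lower precision. Thereafter, validate two species a year and monitor reader drift with a reference set.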